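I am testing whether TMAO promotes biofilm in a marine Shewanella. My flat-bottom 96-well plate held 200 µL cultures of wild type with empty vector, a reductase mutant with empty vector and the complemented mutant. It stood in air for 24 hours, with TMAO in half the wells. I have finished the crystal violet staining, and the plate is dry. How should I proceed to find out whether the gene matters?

Before adding solvent, photograph the wells from below and from the side, and score the bottom film separately from the air–liquid ring. Anaerobic respiration may build biofilm mainly on the bottom, whereas an empty vector can enlarge the ring enough to hide an otherwise twofold response once both are dissolved together.

Then repeat with plasmid-free wild type and mutant alongside your three strains, each with and without TMAO. That pair tests the gene and shows whether your vector shifts the baseline, which cannot be assumed. If rings are heavy, matching totals leave your question open.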